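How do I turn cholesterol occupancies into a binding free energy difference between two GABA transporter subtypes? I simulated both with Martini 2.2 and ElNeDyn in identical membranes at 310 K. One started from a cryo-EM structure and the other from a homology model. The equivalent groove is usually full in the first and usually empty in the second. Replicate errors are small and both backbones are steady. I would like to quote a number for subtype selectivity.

For a site holding one molecule, at equal cholesterol availability, ΔG_B − ΔG_A = −RT ln{[p_B/(1 − p_B)]/[p_A/(1 − p_A)]}, where p is occupancy. Before using this, make sure both grooves still have the right shape.

ElNeDyn's springs do not hold side chains. A core-facing aromatic can turn outward in one subtype and change its occupancy considerably, with a steady backbone and tight error bars. The formula would convert that artefact into apparent selectivity.

Start by aligning the proteins and listing bulky residues in and around the groove, consulting homologous structures too. Map both starting structures to beads. For each residue, measure x, the distance from its outermost bead to a backbone bead in the core, and compare the trajectories with the starting value x₀. Look for residues that depart and stay in the lipid.

Next, establish whether each departure is false. Consistently inward experimental structures and atomistic runs justify intervening. Your homology model alone is weaker evidence, so seek that support for the second subtype. Residues that stay put, or also wander atomistically, should be left alone.

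Then separate native from flipped frames. With native fraction f, p = f·p_native + (1 − f)·p_flipped. Your subtypes might differ mainly in f. Rerun if an artificial flip affects occupancy or leaves too few native frames for comparison.

For the rerun, restore the correct orientation and apply V = ½k(x − x₀)² throughout equilibration and production. An internal distance lets the protein tilt and diffuse. Begin at k ≈ RT/σ², which is about 1000 kJ/mol/nm² for an atomistic standard deviation σ of 0.05 nm. Tune only against orientation, and treat equivalent residues consistently in both subtypes.

Confirm that x is restored and distant sites are nearly unchanged, then report occupancies and free energies with and without restraints. How often this artefact occurs is not established, and your difference may well survive.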